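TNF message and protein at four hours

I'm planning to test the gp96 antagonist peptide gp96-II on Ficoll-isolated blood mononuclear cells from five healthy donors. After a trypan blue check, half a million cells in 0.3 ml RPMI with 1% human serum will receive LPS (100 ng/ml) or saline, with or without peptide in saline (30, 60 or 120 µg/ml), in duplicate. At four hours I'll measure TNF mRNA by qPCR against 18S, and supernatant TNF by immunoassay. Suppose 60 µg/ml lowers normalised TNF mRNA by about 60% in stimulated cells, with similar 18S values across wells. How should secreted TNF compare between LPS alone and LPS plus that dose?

Resting mononuclear cells store very little TNF, so what you collect after LPS depends on new message. The main thing to consider is timing. TNF mRNA usually peaks within about two hours, while the supernatant accumulates everything released up to harvest. If the peptide acted late, protein would fall less than the four-hour message, but with peptide present from the start, a large mismatch is unlikely.

Toxicity could also lower TNF, and your trypan blue check precedes treatment. However, killing enough cells to explain a 60% drop should generally reduce recovered 18S, which is steady, assuming you load equal fractions of each well. Selective monocyte loss could hide behind lymphocyte RNA, but nothing here points to it, and it would lower secreted TNF too. A viability stain at harvest would help establish the mechanism without changing the prediction.

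Expect secreted TNF to be clearly lower with LPS plus 60 µg/ml peptide than with LPS alone, at roughly half or a little less, and probably still above the saline wells. The reduction need not be exactly 60%, and it will be clearest within each donor, since absolute TNF output varies widely.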